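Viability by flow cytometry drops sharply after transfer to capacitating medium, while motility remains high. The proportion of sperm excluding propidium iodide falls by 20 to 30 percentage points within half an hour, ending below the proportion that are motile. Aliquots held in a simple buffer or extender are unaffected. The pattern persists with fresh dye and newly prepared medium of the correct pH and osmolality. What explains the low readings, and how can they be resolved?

The likeliest explanation is selective loss of live sperm from the analysis. Capacitating medium promotes head-to-head agglutination of motile cells, and the clumps are gated out or counted as single events, leaving dead sperm overrepresented. Live cells may also adhere to the tube or swim away from the sampling point.

To confirm this, examine the stained suspension by fluorescence microscopy and obtain bead-based counts at 0 and 30 minutes. A fall in live singlets without a matching rise in dead cells indicates loss rather than death.

If clusters are visible, stain and fix before dispersing them, since disaggregation damages live membranes. Replace PI with a fixable viability dye (30 minutes in PBS), fix in 2% paraformaldehyde and wash. Treat with 1% Triton X-100 for 10 minutes, wash and acquire in Accumax. Viability should now roughly match or exceed total motility. This stallion protocol needs validating in other species.

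To limit clumping, lower the sperm concentration, avoid pelleting live cells, and dilute into the simple buffer with gentle pipetting before staining. Do not filter. Omit heparin, if present, as a test. If cells are missing without clusters, use low-binding tubes, include BSA or 0.1% PVA, and mix immediately before acquisition.

If counts are stable, look for a modest shift of the live population across the PI gate, which can reflect altered background or permeability. Titrate the dye and reset the gate using live and killed sperm in capacitating medium. Also check that motility is scored on the same PI-stained aliquot, since damage during staining would otherwise be missed.

Where agglutination persists, score at least 200 cells by microscopy, including those in clusters, and report agglutination alongside viability.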